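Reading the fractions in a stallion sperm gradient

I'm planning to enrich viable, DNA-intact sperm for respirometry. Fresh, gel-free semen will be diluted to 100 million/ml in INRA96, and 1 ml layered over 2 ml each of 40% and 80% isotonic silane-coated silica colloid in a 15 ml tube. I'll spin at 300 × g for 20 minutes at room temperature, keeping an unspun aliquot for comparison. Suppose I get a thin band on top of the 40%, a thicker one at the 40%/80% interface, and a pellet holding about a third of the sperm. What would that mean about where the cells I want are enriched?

It comes down to what lets a sperm cross the 80% layer in twenty minutes. Mature cells with tightly packed chromatin and little leftover cytoplasm are dense, and good motility helps them through. Cells with damaged membranes, retained cytoplasm or abnormal shapes tend to be held at the interface, while light debris stays above the 40%. DNA integrity is selected indirectly, because it tends to accompany those other qualities.

Could stallion sperm be too light for that lower layer, leaving the best ones at the interface? That would matter with an unusually dense or hypertonic medium, but isotonic 40% and 80% coated silica suits this species, and 300 × g for twenty minutes is an appropriate spin. Your semen is also fresh, so you have no freezing injury or cryoprotectant shifting cell density.

Overloading could trap good cells in a mat at the boundary, but you are applying only 100 million sperm in 1 ml, with the gel removed. That is a comfortable load for this tube. Nor does a thick interface with a third of the sperm in the pellet suggest failure. That is an ordinary recovery for a selective gradient, particularly given how much stallions vary. Some good cells will remain in the band, but collecting it would bring back much of what you meant to remove.

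The other thing to consider is whether the medium could distort your respirometry. Most INRA96 and seminal plasma stay above the gradient, and the usual wash into assay medium deals with residual colloid. Round cells, which consume oxygen too, are mostly retained in the upper fractions, which is another point in favour of the bottom one.

So I would read your pattern, with high confidence, as a normal separation with viable, DNA-intact sperm enriched in the pellet. The interface holds a poorer mixture, and the top band is mostly debris and damaged cells. Take the pellet forward and compare it with your unspun aliquot.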